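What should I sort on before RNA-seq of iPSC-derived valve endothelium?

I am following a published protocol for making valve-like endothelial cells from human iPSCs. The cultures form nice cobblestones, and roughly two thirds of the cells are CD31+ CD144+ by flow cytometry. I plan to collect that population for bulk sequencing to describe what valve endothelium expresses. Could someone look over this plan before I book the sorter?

Both of your markers are shared by endothelium in general. Even protocols called valve-specific yield vascular cells, and your gate would keep them, raising vascular transcripts and diluting endocardial ones.

Split the population while it is alive, and sequence the LEPR+ CLDN5− cells. In the human fetal heart, the leptin receptor LEPR is enriched in endocardium, valves included, whereas claudin-5 is strong in vessels and essentially absent from endocardium. You may see NPR3 suggested, but it marks chamber endocardium and would lose you the valve cells.

1. Get antibodies to extracellular epitopes and try them on unfixed cells, including a vascular positive control. Many CLDN5 antibodies recognize the cytoplasmic tail, so every intact cell looks negative.
2. Stain for viability, CD144, LEPR and CLDN5. You can drop CD31 once you know that all CD144+ cells carry it.
3. Gate live singlets, then CD144+ cells, and plot LEPR against CLDN5. Set both cutoffs with fluorescence-minus-one controls.
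4. Collect LEPR+ CLDN5− cells, and save CLDN5+ cells separately as a vascular comparator, noting their share in each batch. If LEPR is too dim, take CD144+ CLDN5− cells and confirm LEPR enrichment afterwards.
5. Run qPCR before making libraries. Both tubes should express CDH5, and your target should have more LEPR and far less CLDN5. For independent evidence, look for higher ADGRG6, ART4 and TMEM108 in the target, and higher PDGFB, A2M and PREX2 in the comparator.
6. If they fail to separate, look for other surface markers in human fetal single-cell data, viewing valve, chamber and vascular clusters individually.

Pilot this first, because the sort has been shown in just one line and protocol, without transcriptome-wide proof of purity. The cells stay fetal-like and may include chamber endocardium, so call them endocardial-enriched until you have benchmarked them against primary valve cells.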